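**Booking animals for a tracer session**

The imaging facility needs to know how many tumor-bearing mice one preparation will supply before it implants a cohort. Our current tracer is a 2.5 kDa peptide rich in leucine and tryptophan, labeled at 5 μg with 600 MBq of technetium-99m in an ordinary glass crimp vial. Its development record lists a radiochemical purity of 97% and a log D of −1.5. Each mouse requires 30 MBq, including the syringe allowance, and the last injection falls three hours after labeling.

1. **Base the provisional booking on less than 20% recovery.** A few micrograms of a peptide with hydrophobic residues can remain mostly on untreated glass, even when the complex is hydrophilic overall. Purity cannot reveal this, since it describes only the liquid sampled.

2. **Convert that allowance into animals.** Multiply starting activity by recovery, purity and decay factor, then divide by the dose. Here, 600 × 0.20 × 0.97 × 0.71 gives about 83 MBq, so count on two mice at most. Leaving out recovery would have you implant thirteen.

3. **Rehearse in silanized vials with 5, 15 and 30 μg of peptide.** Surface treatment and modest carrier are the means of winning back doses. Keep the production volume and heating, and include an untreated vial as the baseline.

4. **Count both the removed liquid and the drained vial.** Divide the decay-corrected activity removed by the starting activity to obtain recovery. This replaces the allowance in step 1, which rests on little evidence. Treated glass may still hold some product, and plain glass can stay in use if it already releases nearly everything.

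5. **Work out each candidate's molar activity.** Divide MBq by nmol to get GBq/μmol, taking nmol as 1000 × μg / molecular weight. Our peptide at 15 μg is 6 nmol, giving 100 GBq/μmol. For small cohorts, draw from a whole batch, because cutting the peptide encourages sticking.

6. **Establish the acceptable range by biodistribution before purifying away unlabeled peptide.** Either too little or too much carrier can cost about half the tumor uptake. The best range must be found for each tracer and model, so log the peptide mass every animal receives.

7. **Confirm the chosen formulation at production scale, then book.** Select a mass that lies within that range and gives repeatable recovery, and redo step 2 with the measured value.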